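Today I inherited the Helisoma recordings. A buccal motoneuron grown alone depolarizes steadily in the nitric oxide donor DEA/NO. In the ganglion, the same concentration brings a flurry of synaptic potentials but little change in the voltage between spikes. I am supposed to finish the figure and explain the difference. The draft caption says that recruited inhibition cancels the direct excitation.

That caption is premature, since busier synapses do not establish cancellation. Surrounding neurons might be releasing enough NO to leave the donor nothing to add. I will soak fresh ganglia for one to two hours in 1 mM L-NAME plus 100 µM 7-nitroindazole to shut down synthesis, with vehicle controls timed alike. Then I will give the original DEA/NO dose and compare voltage changes between groups. A culture-like depolarization returning in the treated ganglia would suggest that their own NO had been hiding the effect. The caption can wait for that test.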